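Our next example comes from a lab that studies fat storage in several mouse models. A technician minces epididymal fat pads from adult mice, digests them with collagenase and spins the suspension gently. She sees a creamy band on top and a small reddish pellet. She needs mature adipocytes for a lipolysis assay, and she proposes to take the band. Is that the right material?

Take the band, wash it and run the assay. Use a wide-bore pipette, add warm buffer, let the cells rise again and draw off the liquid underneath. Leave behind any clear oil, which comes from broken cells.

Now, when would I hesitate? I would hesitate if the adipocytes had differentiated in a dish. Give OP9 cells six days of induction and you should expect all stages at the bottom of the tube, from about 7 to 40 micrometres, including plenty above 35. Cultures of human marrow stroma, C3H10T1/2 or mouse ear mesenchyme can give you floating adipocytes instead. Nobody knows why they differ. So with cultures you inspect both fractions before throwing anything out, and you separate gently by size if the adipocytes sink or you need particular sizes.

But remember where her cells came from. They matured in an adult fat pad, and each is mostly one enormous droplet. Buoyancy takes only about forty percent lipid by volume, and these cells are far beyond that. Her usual reading of the tube is right.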